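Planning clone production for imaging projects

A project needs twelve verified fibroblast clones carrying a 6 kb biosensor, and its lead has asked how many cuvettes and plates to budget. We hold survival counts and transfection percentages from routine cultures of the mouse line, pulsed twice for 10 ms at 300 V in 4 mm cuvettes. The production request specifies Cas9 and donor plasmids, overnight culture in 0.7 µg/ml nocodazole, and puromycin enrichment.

1. Reset the voltage on arrested cells before budgeting anything. Overnight nocodazole sharply lowers pulse tolerance, so our existing counts could promise clones from cells that will mostly die. Take 250 V as the provisional setting, and test 225, 255 and 300 V with two 10 ms square pulses, 10 seconds apart.

2. Fix the arrest at 15 hours. Longer exposure reduces survival, and shorter exposure can reduce recovery from selection.

3. Standardize each cuvette at two million cells, 250 µl Opti-MEM and 20 µg plasmid. Use ethanol-washed DNA near 2 µg/µl, since clean, concentrated preparations of large plasmids are better tolerated.

4. Count on the following day. Divide live pulsed cells by live cells from an identically treated and seeded unpulsed sample, which separates pulse damage from drug damage. Select on the number of live transfected cells, since the gentlest pulse may deliver too little DNA.

5. Pilot a route without arrest, because pretreatment offers little extra knock-in. Give untreated cells 70 µg/ml nocodazole in the cuvette, using 7 µl of 2.5 mg/ml stock in 250 µl total, and pulse at 300 V. Plate drug-free and change the medium after 15–18 hours. Include a control with about 3% DMSO to see whether the possible fourfold gain appears in our hands.

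6. Assess editing around day ten, with PCR and sequencing across both junctions. Surviving puromycin does not prove that the insert is on target.

7. Calculate the budget from the better route. Cuvettes needed equal twelve divided by the product of colonies per cuvette and the fraction verified. Colonies to screen equal twelve divided by that fraction, which sets the plate count. Round up and allow spares.

8. Rely on the pilot for the final order. The starting values come from one reporter line scored largely by fluorescence loss, they may not transfer to endogenous loci, and other groups have had mixed success.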